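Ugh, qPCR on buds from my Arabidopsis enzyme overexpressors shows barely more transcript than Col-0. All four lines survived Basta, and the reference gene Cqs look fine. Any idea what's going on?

My best bet, assuming this is a 35S construct, is that buds are hiding the overexpression. 35S is uneven in flowers and weak in the tapetum and pollen, and if the native gene is already abundant in buds, the transgene may add little to the total. The quickest test is to run rosette leaves alongside buds, with one primer pair for total transcript and one specific to the transgene, spanning the coding sequence and the tag or transcribed part of the terminator. Strong expression in leaves but not buds of the same plant suggests you need a promoter suited to your target cells.

Before extracting anything, though, check where your current primers bind. If either sits in a native UTR that isn't in the construct, or the transgene is codon optimized, you may be measuring only the endogenous gene. That would neatly explain four lines all looking like Col-0, and new primers would fix it.

If the transgene is low in leaves too, suspect weak or silenced lines. Basta survival shows that the marker works, but says little about the neighboring gene, and four lines is a small sample. Confirm the cassette by genomic PCR from the promoter into the coding sequence, and check the plasmid sequence. If both are fine, screen leaves from 15 to 20 fresh T1 plants and keep three good expressers that segregate 3:1 in the T2. Recheck them in the T3, since silencing can appear later.

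If your enzyme happens to be P5CS, test young rosettes before discarding lines, since 35S:P5CS can go silent around flowering. Watering with 100 mM NaCl twice weekly from the onset of flowering may restore floral proline. Verify that against salted Col-0, and don't assume it works for other transgenes.

For the rerun, use three biological replicates per line, with buds matched for stage and time of day. Treat the RNA with DNase and include no-RT controls, because a cDNA transgene has no introns to distinguish its DNA from its transcript. Col-0 should be blank with the transgene primers. Freeze spare tissue for a blot or product assay too, since a modest rise in transcript can still give useful enzyme activity.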